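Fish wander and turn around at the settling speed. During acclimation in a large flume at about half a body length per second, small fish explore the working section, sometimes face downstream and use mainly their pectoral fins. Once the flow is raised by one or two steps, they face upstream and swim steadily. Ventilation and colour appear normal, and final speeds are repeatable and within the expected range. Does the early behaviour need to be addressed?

No, this is normal. At half a body length per second, the current is often too weak to make small fish line up, so they explore and manoeuvre with their pectoral fins. Steady upstream swimming once the flow rises, normal ventilation and colour, and repeatable final speeds all indicate that the protocol is working.

Keep the settling speed and duration as they are, so the remaining trials stay comparable with those already done. It is enough to note in your methods the speed at which fish began to swim steadily. The early wandering doesn't enter the critical swimming speed calculation, which depends on the last completed step and the time spent in the final one.

It only matters if you are also relating oxygen uptake or tail beat frequency to speed. In that case, leave the wandering steps out of the fit, because water speed doesn't represent the fish's actual effort there.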